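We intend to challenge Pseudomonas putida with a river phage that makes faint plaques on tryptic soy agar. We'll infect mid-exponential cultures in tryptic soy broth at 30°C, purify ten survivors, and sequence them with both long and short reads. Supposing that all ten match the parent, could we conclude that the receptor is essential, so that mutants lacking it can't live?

That argument treats the mutants you don't recover as mutants that don't exist, which requires a selection that removes everything else. When cells display little receptor in a particular environment, many sensitive ones can come through, and a small sample of survivors will miss the rare mutants.

Your faint plaques make me suspect this. Ten parental genomes could simply be ten cells that escaped infection, and you might call a dispensable receptor essential. LUZ24-like phages can fail to select receptor mutants of P. aeruginosa PAO1 in LB but succeed in acetate minimal medium, probably because the cells then expose more receptor. Findings vary among labs, and needn't extend to your species.

Medium can determine whether mutants are recoverable, so test yours first. Grow 10⁵ CFU/mL for 24 hours in your broth and in a couple of defined media, with and without an equal number of phage. Pick one in which the parent visibly clears, and use it for preculture, selection and purification. Retest survivors in it too, and sequence only those that remain resistant.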